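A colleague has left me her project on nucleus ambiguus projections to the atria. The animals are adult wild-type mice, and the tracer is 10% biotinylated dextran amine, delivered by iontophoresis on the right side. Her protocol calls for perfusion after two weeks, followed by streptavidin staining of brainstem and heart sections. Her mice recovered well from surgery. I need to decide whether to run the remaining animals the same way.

Is there a reason to lower the concentration? The delayed problem I know of at this site follows AAV injection. Mice given virus in the ventrolateral medulla can decline suddenly two to three weeks later, which is why AAV9-CAG reporter stocks are diluted about tenfold for tracing. Her pipette contains a dextran, with no vector and no transgene expression. That dosing advice doesn't apply, and 10% is an ordinary concentration for this tracer. Diluting it would just weaken the label in long axons.

I'll keep her concentration, delivery settings and survival time, with our normal analgesia and postoperative checks. After perfusion, I'll develop the tracer with streptavidin and counterstain the atria for PGP9.5 to find the ganglia.

Dextran uptake isn't specific to a cell type, so I'll inspect each deposit against ChAT staining. It should be centered on the nucleus ambiguus and spare the dorsal motor nucleus of the vagus, and I'll bear in mind that passing fibers can take up tracer too. I can book the remaining surgeries as written.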